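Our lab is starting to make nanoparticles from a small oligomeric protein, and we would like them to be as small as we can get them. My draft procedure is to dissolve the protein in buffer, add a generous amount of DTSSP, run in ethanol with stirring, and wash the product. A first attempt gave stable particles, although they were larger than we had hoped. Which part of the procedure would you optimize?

What stands out is that DTSSP goes in ahead of the ethanol. Although you might expect it to halt growth, a generous dose there can enlarge particles, probably by linking crowded clusters.

Change the order. Add four volumes of ethanol to the protein alone, pellet the particles, and sonicate them into amine-free aqueous buffer. Then crosslink with 5 mM DTSSP for an hour at 4 °C, quench with Tris and wash. Evidence across proteins is lacking, so compare size with your first attempt, and check recovery because unfixed particles may redissolve.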